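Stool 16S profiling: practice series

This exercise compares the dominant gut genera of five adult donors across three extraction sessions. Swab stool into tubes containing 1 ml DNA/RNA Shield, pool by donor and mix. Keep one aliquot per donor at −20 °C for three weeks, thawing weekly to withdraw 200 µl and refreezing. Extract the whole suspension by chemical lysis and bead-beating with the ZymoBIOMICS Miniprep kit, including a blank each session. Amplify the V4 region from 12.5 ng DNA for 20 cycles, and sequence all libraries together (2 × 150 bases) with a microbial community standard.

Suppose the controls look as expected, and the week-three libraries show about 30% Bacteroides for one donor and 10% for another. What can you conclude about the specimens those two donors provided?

I picture a Bacteroides cell landing in DNA/RNA Shield. As the suspension is mixed, it is inactivated and its nucleases are denatured, as are those of its neighbours. Nothing can grow during the weekly thaws, so the community stays as it was when sampled.

Could repeated freezing rupture this fairly fragile cell and lose its signal? It may well break open, but its DNA enters a protective solution, and the whole suspension is extracted, so no released DNA is discarded with a supernatant. Damage would have to cut it down to a few hundred bases, and do so selectively, to distort V4 proportions. Three thaws in Shield should come nowhere near that.

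A tougher Gram-positive neighbour might resist extraction and inflate the Bacteroides share. Bead-beating addresses this, however, and the expected control results give me no reason to suspect bias large enough to create a threefold difference between identically treated samples.

I conclude that the first donor's specimen really had a higher relative abundance of Bacteroides, roughly threefold by this assay. The 30% and 10% are approximate shares of 16S gene copies in the sampled stool, rather than absolute cell numbers.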